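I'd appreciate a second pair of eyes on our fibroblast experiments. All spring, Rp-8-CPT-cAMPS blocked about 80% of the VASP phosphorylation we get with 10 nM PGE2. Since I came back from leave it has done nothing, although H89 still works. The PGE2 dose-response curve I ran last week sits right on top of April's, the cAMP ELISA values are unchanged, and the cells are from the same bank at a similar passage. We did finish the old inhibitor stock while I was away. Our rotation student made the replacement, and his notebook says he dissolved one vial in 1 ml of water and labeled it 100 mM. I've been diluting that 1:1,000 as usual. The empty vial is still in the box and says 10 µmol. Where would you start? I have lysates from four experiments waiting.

Start with the stock concentration: 10 µmol in 1 ml is 10 mM, not 100 mM. Your 1:1,000 dilution has therefore been giving 10 µM instead of 100 µM. Rp-8-CPT-cAMPS competes with cAMP for PKA's regulatory subunits, so a tenfold shortfall could easily erase the inhibition. That also fits the unchanged PGE2 response and H89 still working.

Confirm the volume with the student and relabel the tube. Then run one experiment with 10 nM PGE2, comparing the current stock at 1:1,000 and 1:100 with your usual preincubation. Include unstimulated, PGE2-only and H89 controls, and match the added water. I'd expect 1:100 to restore your 80% block. If it doesn't, dissolve a fresh 10 µmol vial in 1 ml, use that at 1:100, and check that the product and salt form match the spring order. It's also worth checking how the old stock was made, to confirm the dose you were actually using then.

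Hold off on the four sets of lysates until you have that result. Any treated with the new stock should be recorded as 10 µM, and those inhibitor comparisons will need repeating, although their control, PGE2 and H89 samples remain usable. Let anyone else who used the tube know, and consider reordering now, since you'll be using ten times the volume.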